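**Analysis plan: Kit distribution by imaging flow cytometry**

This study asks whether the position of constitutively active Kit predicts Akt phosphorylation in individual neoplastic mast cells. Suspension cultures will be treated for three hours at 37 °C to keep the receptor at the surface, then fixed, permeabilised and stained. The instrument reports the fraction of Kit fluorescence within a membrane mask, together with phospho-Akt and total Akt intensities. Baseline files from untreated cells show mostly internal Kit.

**Treatment arms.** The retention arm will receive 50 µM Pitstop 2 and 1 µg/mL filipin at time zero. Controls will receive DMSO or either compound singly. Pitstop 2 alone is unsuitable for retention because Kit can escape through filipin-sensitive uptake and be degraded during the incubation.

**Receptor abundance.** The membrane fraction can rise merely because internal Kit has disappeared. We will therefore also report absolute membrane fluorescence and immunoblot an aliquot of every sample, calculating:

Preservation = (160 kDa Kit ÷ p85 in treated cells) ÷ (160 kDa Kit ÷ p85 in DMSO cells).

**Acceptance.** An arm qualifies only if it shows membrane staining and preservation near or above one. We expect Pitstop 2 alone to fail. Support for the combination is limited and inconsistent between laboratories, so a pilot will test it in our cells. If it fails, we will titrate filipin while monitoring membrane integrity.

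**Signalling.** Once the combined arm qualifies, its ratio of phospho-Akt to total Akt will be compared with both DMSO and filipin alone, using independent cultures as replicates.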